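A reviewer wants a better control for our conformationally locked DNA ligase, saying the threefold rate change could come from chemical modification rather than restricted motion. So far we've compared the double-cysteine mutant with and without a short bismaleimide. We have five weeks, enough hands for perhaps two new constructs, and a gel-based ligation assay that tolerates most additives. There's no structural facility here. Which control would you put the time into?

Put the time into the same double-cysteine mutant capped with a monofunctional maleimide. It carries nearly the same chemistry at both positions without the tether, which directly answers the objection and needs no cloning. N-methylmaleimide closely mimics half of a short linker, and NEM is also fine.

Reduce and desalt one preparation, then immediately split it into solvent-only, capped and crosslinked portions. Cap with a 10 to 20-fold excess over thiols at pH 7 for 30 minutes at room temperature, quench with DTT, and buffer exchange all three identically. Confirm complete capping by loss of the PEG-maleimide gel shift, because an unchanged rate means little without that.

Measure ligation time courses from three independent preparations. If capped protein behaves like untreated and only the crosslinked sample changes threefold, you have your answer. If capping has some effect, report crosslinked relative to capped as the tether's contribution.

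If your cysteines are only about 4 Å apart, a spontaneous disulfide may partly lock the untreated protein even in routine DTT, making threefold an underestimate. Check by assaying untreated and crosslinked protein in 0 to 150 mM DTT. If only the untreated rate changes, reduce at its plateau concentration before desalting and capping.

I'd use the two constructs for the single-cysteine mutants, started now as backup. Treating each with bismaleimide tests the actual reagent at each site, though you should check for dimers.

If capping itself perturbs activity, the best addition is the cleavable bismaleimide DTME. Recovery after DTT shows that the connection matters while the adducts stay attached. It is longer than your current linker, so first check that it reproduces the rate change in reductant-free buffer.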